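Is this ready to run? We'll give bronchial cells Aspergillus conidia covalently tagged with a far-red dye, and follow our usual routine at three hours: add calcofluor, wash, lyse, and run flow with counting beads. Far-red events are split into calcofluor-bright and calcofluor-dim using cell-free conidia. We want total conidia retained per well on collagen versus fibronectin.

**Best answer:** Your routine sorts living things by a stain that their condition can weaken, which causes trouble whenever the faint ones are dropped or put in a category that matters. Neurons overloaded with a fluorescent protein, for instance, can lose their identifying counterstain and go uncounted, possibly because protein synthesis is disrupted.

Conidia can likewise stain poorly while lying outside epithelial cells, so your cell-free gate may well put external ones in the dim bin. If you were reporting that bin as uptake, you would overstate it.

But you want the total, and you find conidia by a tag attached beforehand. A conidium that slips from bright to dim is still one far-red event, so the sum cannot change. Run it as written, convert all far-red events to conidia per well using the beads, and compare your coatings.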